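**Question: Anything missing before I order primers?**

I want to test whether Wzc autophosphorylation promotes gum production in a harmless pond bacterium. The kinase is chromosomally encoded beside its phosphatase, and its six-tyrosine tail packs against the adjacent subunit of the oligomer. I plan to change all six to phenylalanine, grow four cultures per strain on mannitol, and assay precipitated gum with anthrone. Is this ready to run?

**Best answer**

You are assuming that a piece of an interface does nothing except accept a modification. Parts that do double duty tend to lose both duties when replaced, and the whole defect gets assigned to the one being studied. Stripping the aromatic residues from the disordered segments of TDP43, for instance, stops droplet formation and harms RNA splicing. Droplets look essential, but two of the removed tryptophans support splicing separately.

Your tyrosines probably have a second duty too, holding the next subunit by their hydroxyls. Phenylalanine lacks that group and phosphate covers it, so your mutant can mimic phosphorylation. If phosphorylation actually suppresses gum, you could get less gum and announce that it promotes production. Changing fewer tyrosines is no sure escape, since even one replacement can lower output.

So it isn't ready. Leave all six alone and inactivate the kinase by changing its Walker A lysine to alanine. Don't delete it, as export may require the protein. Also make a phosphatase deletion and the double mutant, and blot all three for kinase and phosphotyrosine. More gum from the inactive kinase, with less from the deletion, indicates inhibition, while the reverse indicates promotion. The double should follow the inactive kinase if the phosphatase works by undoing its activity.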